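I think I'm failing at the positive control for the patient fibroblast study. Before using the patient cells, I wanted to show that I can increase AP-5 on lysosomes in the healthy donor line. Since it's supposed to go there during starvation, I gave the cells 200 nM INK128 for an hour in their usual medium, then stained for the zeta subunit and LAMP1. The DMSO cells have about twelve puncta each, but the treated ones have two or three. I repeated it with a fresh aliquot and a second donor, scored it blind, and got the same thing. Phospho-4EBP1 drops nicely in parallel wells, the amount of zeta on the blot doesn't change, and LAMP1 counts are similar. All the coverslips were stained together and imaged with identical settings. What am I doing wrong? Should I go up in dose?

Your result looks real, and I wouldn't raise the dose. mTOR inhibitors can drive AP-5 off lysosomes within an hour, below the fed baseline and opposite to starvation. Phospho-4EBP1 shows the drug worked, and your other controls argue well against protein loss, fewer lysosomes or scoring error.

Recruitment of AP-5 with SPG11 and SPG15 depends on PI3P and the Rag GTPases, and GTP-loaded RagA, the fed state, opposes it. Amino acid withdrawal switches the Rags and releases mTORC1 from lysosomes. Inhibitors such as Torin1 and rapamycin instead trap mTORC1 there, where it may exclude AP-5, so swapping to either is unlikely to help. I'd expect INK128 to do the same in your fibroblasts, though the competition itself is unproven.

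For the positive control, rinse twice with warm EBSS and starve for one, two and four hours in the CO2 incubator. Alongside, run DMSO and INK128 in full medium, refreshed an hour or two beforehand, since spent medium can raise the baseline. Include a starved coverslip refed for 30 minutes to show reversibility. Stain parallel coverslips for mTOR and LAMP1. I'd expect starvation to disperse mTOR and increase AP-5 puncta, with INK128 doing the opposite, even though phospho-4EBP1 falls in both. Measure zeta intensity within the LAMP1 mask as well as counts, because existing puncta may simply get brighter.

If the cells tolerate EBSS poorly, use amino acid-free medium with dialysed serum, as ordinary serum puts amino acids back. If mTOR disperses but AP-5 doesn't rise, check that the puncta disappear after an hour with 1 µM VPS34-IN1, which tests their PI3P dependence. RagA/B knockdown is less clean because the Rags help recruit the complex, so expressing GDP-locked RagC would be my fallback for driving recruitment. That recruits mTOR too, so expect both on the same lysosomes in those cells.

Keep INK128 in the patient study. A reproducible fall of about 80% in two donors gives you a useful control in the opposite direction. If you want to test the mechanism, knock down RAPTOR to remove lysosomal mTORC1, which should prevent the fall if trapping is the cause.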